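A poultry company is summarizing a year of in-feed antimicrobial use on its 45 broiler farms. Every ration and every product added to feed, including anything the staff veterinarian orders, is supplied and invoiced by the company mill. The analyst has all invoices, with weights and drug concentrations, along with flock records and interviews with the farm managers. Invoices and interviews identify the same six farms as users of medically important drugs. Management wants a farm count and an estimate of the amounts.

**Question 1. When can matching invoices and interviews give too low a count, and does that apply to these farms?**

The count can fall short when veterinarians sell premixes straight to farms. Those sales leave no mill invoice, and farmers may not remember a brief treatment or think of it as medicated feed. Veterinary prescriptions and sales records are then needed. In this company, however, the veterinarian's orders are filled and invoiced by the mill. The invoices cover the only supply route, so the ordinary analysis is sound.

**Question 2. How should the analyst obtain the count and the amounts?**

First, list the medicated deliveries by farm and active ingredient, keeping medically important drugs apart from ionophores, which can dominate a combined total. Second, count each farm with a purchase or reported use once. Third, calculate grams of drug as kilograms of feed × concentration in mg/kg ÷ 1000. For example, 8,000 kg at 50 mg/kg contains 400 g. Fourth, prorate any delivery whose feeding period extends outside the reporting year. Fifth, sum the grams for each drug and divide by bird-years, which are the total bird-days in the flock records divided by 365. Finally, if managers also reported quantities, compare these with the invoiced amounts using Lin's concordance coefficient and a Bland–Altman plot, treating medically important drugs separately.

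**Question 3. What can management be told?**

Six of the 45 farms, or about 13%, received medically important antimicrobials in feed, and their managers confirmed using them. The count needs no warning about direct veterinary sales because none occur. The amounts should be labeled as drug delivered, since some feed may have gone uneaten, and the report should state that it covers medication in feed only.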